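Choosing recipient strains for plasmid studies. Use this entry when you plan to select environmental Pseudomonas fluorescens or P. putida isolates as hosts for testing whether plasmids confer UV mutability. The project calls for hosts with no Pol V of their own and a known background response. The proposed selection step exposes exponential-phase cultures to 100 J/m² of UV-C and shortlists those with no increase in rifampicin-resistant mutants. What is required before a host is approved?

A flat result at 100 J/m² establishes neither requirement. In these species that dose can hide a substantial response, and a P. fluorescens isolate with several Pol V operons can test negative.

1. Retest every shortlisted host at 5 J/m². This matters most, because an apparently silent host can show a severalfold or much larger rise there, which you might later credit to a plasmid.

2. Grow at least three independent cultures at 30°C in M9 with glucose and casamino acids to OD580 0.6 to 0.8. Replication separates induction from chance differences in spontaneous mutants.

3. Split each among 0, 5 and 100 J/m² at 254 nm, using 11 ml per 100-mm dish. Treat controls with and without Pol V identically. They check the assay, although a tolerant control's high-dose response does not validate a host's negative.

4. Plate dilutions at once to record survival, then shake 1.6 ml aliquots overnight at 180 rpm so that resistance can be expressed.

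5. Spread 500 μl on LB agar with 100 μg/ml rifampicin, or 100 μl if crowded, and count after 72 hours. Take viable counts from the same aliquots to allow for unequal regrowth.

6. Divide resistant cells per milliliter by viable cells per milliliter, then divide by the unirradiated frequency. This is the host's background induction at that dose.

7. Extend the dose range if the controls work and the host never responds, since 5 J/m² will not necessarily suit every strain.

8. Search the genome for Pol V genes such as rulAB. The assay cannot substitute for this, as P. putida lacking Pol V still responds about fivefold at the low dose.

Approve a host only when the gene search finds no Pol V and its low-dose background is on record.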